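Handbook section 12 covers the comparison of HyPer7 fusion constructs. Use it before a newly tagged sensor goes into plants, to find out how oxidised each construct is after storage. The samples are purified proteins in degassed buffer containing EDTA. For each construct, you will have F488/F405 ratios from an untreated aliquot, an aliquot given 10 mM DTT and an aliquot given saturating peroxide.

Calibrate each construct against its own endpoints.

1. Take the DTT plateau as Rmin. In living tissue with altered redox balance, DTT can oxidise HyPer7, probably by provoking cellular peroxide production. These samples are purified protein, so no cells are present to respond and the usual minimum applies.
2. Take the peroxide plateau as Rmax, because tags may change each construct's range.
3. Calculate 100 × (R − Rmin)/(Rmax − Rmin), where R is the untreated ratio. Report this as an index, since a true oxidised fraction also needs a correction for 405 nm brightness.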